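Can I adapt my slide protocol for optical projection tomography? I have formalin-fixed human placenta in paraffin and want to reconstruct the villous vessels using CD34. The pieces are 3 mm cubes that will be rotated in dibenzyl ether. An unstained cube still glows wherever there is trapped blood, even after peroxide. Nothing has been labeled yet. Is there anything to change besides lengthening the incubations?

Yes. If your slide protocol finishes with copper sulfate to reduce autofluorescence, move that step to just after the bleach washes. Used on an already labeled block that is then cleared, copper takes down the antibody signal as well as the blood, so you may gain no contrast. That loss occurs in the specimen, and tomography will suffer from it like any other fluorescence imaging.

Make 10 mM copper sulfate in 50 mM ammonium acetate at pH 5. Agitate the cubes gently in it for three hours at room temperature, protected from light. Give them two hour-long PBS washes and one overnight, and only then permeabilize, block and stain. The blood should still be dim weeks later.

Not every lab finds the same thing, and nobody can promise how your dye will behave. Scan matching cubes prepared with and without the soak, plus no-primary versions, at one exposure. Compare background and background-subtracted vessel intensity in outer and central regions. Keep those measurements separate, since a good ratio can conceal weakened staining.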